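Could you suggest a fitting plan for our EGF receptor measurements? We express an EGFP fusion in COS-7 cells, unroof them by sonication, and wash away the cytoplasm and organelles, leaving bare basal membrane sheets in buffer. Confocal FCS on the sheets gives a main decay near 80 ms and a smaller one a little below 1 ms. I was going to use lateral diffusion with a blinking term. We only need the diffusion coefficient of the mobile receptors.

Your proposed fit suits this preparation. In intact cells, a decay near a millisecond can come from tagged receptor moving on intracellular membranes within the focus, and it then needs its own 3D diffusion term. You have washed the cell interior away and have only buffer above the sheet, so blinking is the sensible reading.

1. Calibrate the lateral focal radius w₀ with a dye of known diffusion coefficient, using the same optical settings.
2. Keep the excitation low, and discard traces with drift or marked bleaching.
3. Fit G(τ) = (1/N)[1 − B + B·exp(−τ/τB)]/(1 + τ/τD) + G∞. Here N is the apparent particle number, B and τB are the blinking fraction and time, and G∞ is the baseline. Start τB near your smaller decay and τD near 80 ms.
4. Confirm that the weighted residuals scatter around zero. Include a triplet factor if your curves resolve a microsecond decay.
5. Calculate D = w₀²/(4τD) for each sheet, and summarize across independent preparations.

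Describe the result as mobility in isolated sheets, since unroofing can change it.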